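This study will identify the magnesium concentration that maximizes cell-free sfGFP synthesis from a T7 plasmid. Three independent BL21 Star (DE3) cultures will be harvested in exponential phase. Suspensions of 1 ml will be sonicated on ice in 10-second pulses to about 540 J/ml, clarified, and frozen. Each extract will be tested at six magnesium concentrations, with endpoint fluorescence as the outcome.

We will compare blank-subtracted fluorescence across concentrations within each extract, treating the three extracts as the independent replicates. Extract preparation needs no amendment. Lysate over-sonicated at roughly 1,070 J/ml would warrant run-off, an hour at 37°C and a further centrifugation, because that raises its yield even in BL21 Star. Our energy is 540 J/ml, at which this strain generally gives high yields without the step. We will therefore use the directly frozen extracts and select the magnesium concentration with the highest mean signal.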